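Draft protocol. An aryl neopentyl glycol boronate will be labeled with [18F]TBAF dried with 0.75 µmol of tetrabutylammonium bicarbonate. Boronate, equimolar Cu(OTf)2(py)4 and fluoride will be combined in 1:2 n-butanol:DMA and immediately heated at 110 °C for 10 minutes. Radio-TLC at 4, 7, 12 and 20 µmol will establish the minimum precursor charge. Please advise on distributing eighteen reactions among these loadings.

Comments. Excess base is the customary concern in copper-mediated labeling, but your bicarbonate charge is already small. However, all eighteen reactions share one mixing sequence. If a useful intermediate needs time to form before the last reactant arrives, every replicate inherits the same handicap, and averaging cannot reveal it.

With pinacol boronates, giving copper and fluoride a head start can roughly double conversion at low loading, probably through a copper–fluoride complex. For your ester this is only a suspicion, but you risk a precise overestimate of the minimum charge. Allocate the runs as follows.

1. Run three at 7 µmol as drafted.
2. Run three more at 7 µmol, stirring only the copper and fluoride solutions for 5 minutes at room temperature before adding boronate. Match the final solvent and heating.
3. Compare conversions, and adopt the pre-stir if it helps.
4. Spend the remaining twelve on triplicates of the four loadings, using the better order throughout.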